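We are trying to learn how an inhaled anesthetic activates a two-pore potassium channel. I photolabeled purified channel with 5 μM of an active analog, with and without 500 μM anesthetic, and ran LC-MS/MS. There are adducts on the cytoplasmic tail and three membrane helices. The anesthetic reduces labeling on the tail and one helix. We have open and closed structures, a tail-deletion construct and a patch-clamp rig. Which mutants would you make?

Keep all four sites in play for now. The fraction of labeling that survives simple competition is (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free analog and anesthetic concentrations, and Kp and KL their dissociation constants. If Kp were 1 μM and KL were 250 μM, a real site would keep 75% of its label under your conditions. A cavity holding both molecules might show no decrease.

1. Tabulate every confident adduct, and mark stretches lacking peptide coverage as untested.
2. Express labeling for each peptide as labeled peak area divided by the sum of labeled and unlabeled areas.
3. Vary the analog over its active range, perhaps 1, 3, 10, 30 and 100 μM. Favor curves that rise early and flatten. Their heights are a poor guide because residues differ in reactivity.
4. Replicate the competition at low analog concentration. Take the two unprotected helices down to the lowest level you can quantify, although real sites can resist even then.
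5. Put protected sites that label at low concentration first. Put reproducible, unprotected sites that label there second, and advance them if structures, simulations or recordings support a pocket. Leave nonsaturating sites and those needing high concentrations until last. Patch your deletion construct, and demote the tail if activation is preserved.
6. Dock analog and anesthetic into the open structure, since that is the state the drug favors. Allow one or two helical turns, roughly 5–11 Å, between the adduct and the anesthetic's pocket.
7. Mutate the residues lining each pocket, and measure basal current as well as activation. Leftover activation is a reason to revisit the second group.

Describe the unprotected helices as unresolved, since they could still be analog-specific or nonspecific. The evidence that competition misses sites is thin, and its cause and frequency are unsettled. Check that this ranking keeps any site already established for your channel.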